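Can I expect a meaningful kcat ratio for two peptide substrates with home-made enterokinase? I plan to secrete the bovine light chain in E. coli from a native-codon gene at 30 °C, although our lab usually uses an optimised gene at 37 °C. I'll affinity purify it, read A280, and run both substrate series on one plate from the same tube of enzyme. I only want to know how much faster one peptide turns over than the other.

Separate preparations of this enzyme can disagree severalfold in apparent kcat when their codons or expression temperatures differ, which matters when you compare one preparation with another. Both of your curves come from a single tube, so they share a production history and the enzyme concentration cancels. You can expect a meaningful ratio, however your lab made earlier batches. Use equal enzyme concentrations, cover substrate concentrations well below and above each Km, and fit the curves as usual. Report the ratio of the two Vmax values, with its uncertainty, as your kcat ratio.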